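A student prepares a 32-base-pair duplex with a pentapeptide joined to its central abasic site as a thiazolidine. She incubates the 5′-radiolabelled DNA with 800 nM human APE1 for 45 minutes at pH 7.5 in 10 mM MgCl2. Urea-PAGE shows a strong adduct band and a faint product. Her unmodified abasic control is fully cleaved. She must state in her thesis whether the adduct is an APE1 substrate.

1. Why should her first step be to cut magnesium to 0.1 mM?

High magnesium suppresses incision of peptide-thiazolidines, even with micromolar APE1, while leaving ordinary abasic sites easy to cleave. She should run 0.1 mM MgCl2 at pH 6.8 beside her original buffer, allowing for any EDTA in her stocks. The lower pH helps, but less than the lower magnesium.

2. How should she choose the enzyme concentration and time?

She should titrate APE1, expecting a plateau near 10–20 nM, and sample over 40 minutes at 30°C. Half-lives are on the order of 15 to 20 minutes, although her construct may differ. Past the plateau, only longer incubation gives substantially more cutting.

3. What evidence would justify her verdict?

The adduct band must decline faster than in enzyme-free and EDTA controls. Her faint product proves little, because contaminating abasic DNA yields the same 5′-labelled fragment. A 3′ label should reveal a slower, peptide-bearing product. Resistance requires failure in both buffers despite excess enzyme, prolonged incubation and a cleaved abasic control.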